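An early response can be erased while an experiment is still running. I have been reading about two examples.

Monkey blood cells are stained for interferon after a drug traps it inside them. Anything secreted before the drug goes in is invisible. Sooty mangabeys stop responding sooner than rhesus macaques, so a late block can make their brief response look absent.

T cell receptors are ranked by an activation marker that climbs towards a ceiling. Overnight, a weak receptor can catch up with a strong one, hiding a gap that is plain at four hours. In both cases, waiting removes the evidence.

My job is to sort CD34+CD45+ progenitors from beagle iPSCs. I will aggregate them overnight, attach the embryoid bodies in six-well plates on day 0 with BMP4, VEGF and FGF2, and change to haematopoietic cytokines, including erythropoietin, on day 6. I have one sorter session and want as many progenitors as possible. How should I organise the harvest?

I too am starting a process and looking once, so anything that comes and goes beforehand will be missed. My progenitors correspond to the interferon, and the sort to the secretion block. Borrowing day 12 from human work could make a productive line look barren. Unlike the receptor marker, though, these cells vanish, so I need to bracket a window.

The dates can't be deduced, and their cause is unknown. In this protocol, dog double-positive cells are most evident on days 6–7, as round cells first detach, and can be gone by day 9. The floating cells that pile up later are mostly erythroid. Since that timing apparently rests on one line, I will stagger platings to reach days 6, 7 and 8 on the sorting date. As precautions, I will keep the floating cells at the medium change and pool them with the gently dissociated adherent layer. For more cells, I will plate more wells.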